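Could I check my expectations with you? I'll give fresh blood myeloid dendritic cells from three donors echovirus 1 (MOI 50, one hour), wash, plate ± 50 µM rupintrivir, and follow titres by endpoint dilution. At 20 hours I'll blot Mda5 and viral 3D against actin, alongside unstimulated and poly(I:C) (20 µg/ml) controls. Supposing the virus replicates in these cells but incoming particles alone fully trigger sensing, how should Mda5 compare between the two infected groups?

Let's follow Mda5 from the trigger to the band. Both groups take up the same virus before any drug is added. Rupintrivir then inhibits the 3C protease, blocking polyprotein processing and replication. On your supposition, sensing is already fully triggered, so both cultures secrete interferon, which induces Mda5 in infected cells and their neighbours.

Could rupintrivir itself block that induction? We are using 50 µM, far above what antiviral activity requires, but the drug targets a viral protease with unusual substrate specificity and has no obvious target in interferon signalling. It would need to suppress the response substantially to mislead us on a blot, which seems unlikely. A poly(I:C) plus rupintrivir lane would check this cheaply.

Now we ask where Mda5 can be lost. Replicating enteroviruses shut off host translation, disable MAVS and promote Mda5 cleavage, all of which would lower the band without drug. These effects are confined to productively infected cells, however, while interferon reaches the whole well. An MOI of 50 measured on a permissive line need not infect most primary dendritic cells. As a rough guide, if a quarter of the cells lost all their Mda5, we would see only a 25% drop, and a twofold gap would need about half of them affected, or interferon to become limiting. At harvest, lysed cells also leave much of their actin behind, so normalisation weights our result towards the survivors.

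We should therefore expect Mda5 clearly above unstimulated in both infected groups, at broadly similar levels, with any difference favouring rupintrivir. Titres should rise and 3D accumulate only without drug. A markedly stronger band with drug would suggest widespread viral antagonism in the untreated culture and would still fit your hypothesis. A fall towards baseline with drug, with the poly(I:C) response intact, would contradict it.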